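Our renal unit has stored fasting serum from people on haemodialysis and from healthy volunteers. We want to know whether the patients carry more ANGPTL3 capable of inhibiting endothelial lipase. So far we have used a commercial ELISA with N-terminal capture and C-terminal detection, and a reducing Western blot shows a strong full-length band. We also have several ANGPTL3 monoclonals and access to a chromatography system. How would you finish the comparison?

Remeasure the sera using the same monoclonal for capture and detection. A captured monomer has no second copy of that epitope, so only oligomers give signal. This matters because inhibition requires trimers, yet most serum ANGPTL3 appears to be full-length monomer. Your kit counts both against a standard that is probably mostly trimer, and may overstate trimers more than twofold. A reducing blot cannot tell them apart.

1. Start with an N-terminal clone, since that domain remains trimeric and active after cleavage. Biotinylate one portion and put the detection label on another.
2. Calibrate with wild-type protein whose trimer content you have checked by blue native PAGE or mass photometry. For intact trimers, nM equals ng/mL divided by 190.
3. Separate pooled serum from each group on Superdex 200. Assay the fractions for trimer, total ANGPTL3 and ANGPTL3/8. Expect one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
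4. Repeat after spiking separately with wild type and the trimerisation-defective mutant L124A. Wild type should raise the trimer peak. The mutant should raise the second total peak while barely changing the trimer signal.
5. Confirm the monomer by immunoprecipitation and blue native PAGE. Column size markers mislead because serum monomer elutes early, probably bound to another protein.
6. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge your antibodies. Correct for any signal or change clone.
7. Compare trimer concentrations between groups, keeping fasting consistent. Also report total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio in matching units.

Monomer predominance rests on limited sampling of healthy people, so measure the ratio in your patients rather than assuming it. Monomer inactivity is inferred from mutants in vitro. The assay also counts larger oligomers, and its results are not validated predictors of percentage inhibition in vivo.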